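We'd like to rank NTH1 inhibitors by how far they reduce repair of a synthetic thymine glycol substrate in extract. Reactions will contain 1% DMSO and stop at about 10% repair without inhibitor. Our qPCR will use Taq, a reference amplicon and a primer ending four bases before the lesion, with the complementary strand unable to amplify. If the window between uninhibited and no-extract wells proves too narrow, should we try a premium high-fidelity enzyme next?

Consider what fixes the bottom of that window. You rely on damage to interrupt synthesis, and wherever an interruption is only partial, the escaped copies go on to amplify at full speed. No inhibitor can push the reading below what they contribute.

In your layout, unrepaired thymine glycol contributes around 6%. Your entire range would run from about 15% down to 6%, little more than one cycle, so complete and partial inhibitors would read close together and be hard to rank.

Move the primer first. Its 3′ end should sit one nucleotide beyond the lesion, with the preceding base, an A, opposite the glycol. Surprisingly, covering the damage strengthens the block, to five or six cycles from about four. The explanation may be that Taq treats the disturbed end as a mismatch.

Don't buy the high-fidelity enzyme. Proofreading collapses that discrimination to about one cycle, possibly by chewing back the primer. Spend the money on primers ending at −1, 0, +1 and +2, since the optimum isn't established for every sequence. Test them with Taq on pure damaged and undamaged substrate, choose the largest gap with a healthy control curve, and make sure that 0%, 5% and 10% mixtures separate before adding compounds.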